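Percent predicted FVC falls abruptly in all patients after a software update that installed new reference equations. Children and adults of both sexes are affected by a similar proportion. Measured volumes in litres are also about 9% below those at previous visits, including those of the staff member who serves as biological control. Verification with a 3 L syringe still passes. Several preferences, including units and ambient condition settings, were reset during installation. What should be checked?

Check the BTPS correction first, because the installation has probably switched it off or reset its inputs. Exhaled air cools and shrinks in the spirometer, and omitting the correction lowers volumes by about 9% at room temperature. The syringe still passes because it is checked with room air, without that correction. New reference equations cannot change measured litres.

Confirm that patient results are reported at BTPS, and that temperature, pressure and humidity match independent readings in the correct units. A room temperature set to 37°C would remove almost all the correction.

For a quick test, discharge the 3 L syringe in patient mode. On a device applying the full expiratory correction, it should read roughly 3.25 to 3.3 L, whereas 3.0 L suggests none is applied. Check the manual, since some sensors use a smaller factor. Then restore the settings, recalibrate and confirm that the biological control is back in their usual range.

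If the settings were right, check the selected sensor and filter type, then ask the manufacturer to investigate or roll back the update.

Hold reports until this is fixed, and correct or repeat every test since installation, reissuing any already sent. Any remaining shift in percent predicted may come from the new equations, so recalculate earlier visits with the same set before comparing.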